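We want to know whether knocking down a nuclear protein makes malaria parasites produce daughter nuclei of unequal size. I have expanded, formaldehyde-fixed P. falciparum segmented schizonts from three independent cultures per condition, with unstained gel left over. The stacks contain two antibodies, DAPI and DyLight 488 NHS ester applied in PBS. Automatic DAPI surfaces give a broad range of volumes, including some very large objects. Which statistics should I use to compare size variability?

First establish that each object is one nucleus. DAPI thresholding can fuse neighbours, so tighter packing could masquerade as unequal size. Your counterstain offers little help because, in plain PBS, it highlights dense organelles. With BSA in the dye solution, it outlines host, parasite and nuclear membranes.

Block the leftover gel and apply primaries. Then stain with 10 µg/mL ester in 3% BSA/PBS, alongside DAPI and secondaries, for 2.5 hours at room temperature in darkness. Wash, re-expand and image at 0.2–0.3 µm steps. Subtract NHS from DAPI, generate automatically thresholded surfaces and inspect for fused or fragmented nuclei.

The benefit has not been quantified, so compare against a PBS piece of the same gel. Check in both conditions that rims appear and nuclear interiors survive subtraction.

Divide these DNA-based volumes by each gel's linear expansion factor cubed. Calculate the coefficient of variation, which is standard deviation divided by mean, within each schizont. Average those values per culture, and compare conditions using cultures as your replicates.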